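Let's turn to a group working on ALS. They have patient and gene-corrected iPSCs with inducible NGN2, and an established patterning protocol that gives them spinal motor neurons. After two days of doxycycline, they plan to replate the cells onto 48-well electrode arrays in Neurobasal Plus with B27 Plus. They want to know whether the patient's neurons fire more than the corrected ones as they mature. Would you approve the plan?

The detail to catch is that these are spinal motor neurons, so the intended identity is already posterior. Why does that matter? Just after induction, NGN2 neurons are still responsive to signals about position, and putting them straight into Plus favors posterior genes such as HOXA1. If you wanted forebrain, that would undermine your patterning, and you would spend the first week in standard Neurobasal with retinoid-free B27. This group has no forebrain identity to protect. The wait is unnecessary, and I would approve Plus from the day of plating.

So let's walk through the work. First, they pattern both lines with their established spinal protocol and check the progenitors as they normally would, for instance by staining for OLIG2. Second, they wash the cells and induce NGN2 with 2 µg/mL doxycycline for the planned two days.

Third, they dissociate the cells and spot equal numbers onto the electrodes. About 30,000 per well, with dilute Matrigel on a PEI coating, is a reasonable starting point. The cells go directly into Plus with the usual maturation additives, doxycycline and 10 µM Y-27632 to help them survive. Fourth, they deal with any remaining dividing cells by their normal method, treating both genotypes alike, and settle into half medium changes every four to five days.

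Fifth, they stain companion wells for motor neuron markers such as ISL1, HB9 and, later, ChAT. That is ordinary quality control, because a difference in motor neuron yield could pass for a difference in excitability.

Finally, they record both genotypes at the same ages and the same interval after feeding, using the same spike thresholds. They repeat this across independent differentiations, and they keep recording until activity levels off, so that faster maturation isn't mistaken for a lasting increase in firing. Then they can make the comparison just as they proposed.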